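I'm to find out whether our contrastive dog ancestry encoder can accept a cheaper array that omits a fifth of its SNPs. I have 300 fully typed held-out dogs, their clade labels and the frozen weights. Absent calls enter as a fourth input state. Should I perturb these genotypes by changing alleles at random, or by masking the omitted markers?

Masking signposts its damage and leaves the rest intact. A network trained on such pairs probably learns to recognise individuals at the expense of ancestry. For dog breeds, it makes about four times the held-out errors of one trained with flipped alleles, which is why flipping should lead during training.

To acquire a bad habit, though, the network has to be learning, and these weights are frozen. My perturbation only needs to imitate the cheaper array, which will deliver missing calls.

I'll mask exactly the omitted markers, embed the dogs, and compare their clade assignments with those from their complete genotypes.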